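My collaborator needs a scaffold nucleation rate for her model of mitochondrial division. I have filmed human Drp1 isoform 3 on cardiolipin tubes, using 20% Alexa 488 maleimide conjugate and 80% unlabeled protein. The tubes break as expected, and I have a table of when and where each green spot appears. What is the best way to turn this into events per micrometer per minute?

The rate is new scaffolds divided by tube length and observation time, but your spots may miss many scaffolds. Standard Alexa 488 maleimide labeling wipes out nearly all lipid-stimulated GTPase activity and can impair binding. Unlabeled Drp1 may then assemble and cut unseen.

Before sending a number, assay the conjugate alone beside wild type. Follow phosphate release from 1 µM protein and 1 mM GTP at 37 °C, with and without 100 µM lipid as 25:75 cardiolipin:DOPC liposomes. Compare absolute rates, and reject the probe if adding liposomes barely changes its rate. Also confirm that, by itself, it remains on tubes after a ten-minute incubation and a wash.

If it fails, refilm with a probe that passes. A C-terminal mEGFP fusion mixed equally with unlabeled protein is one option, although GFP weakens Drp1 at either end. Labs disagree about the better end, so test your own construct. Check that the new mixture cuts like unlabeled protein at matched radii, and then count spots.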